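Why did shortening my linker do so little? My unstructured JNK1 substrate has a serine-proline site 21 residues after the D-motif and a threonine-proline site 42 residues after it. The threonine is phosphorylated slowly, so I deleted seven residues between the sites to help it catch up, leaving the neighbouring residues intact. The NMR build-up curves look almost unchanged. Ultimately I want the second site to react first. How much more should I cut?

Curves like these arise because JNK1 rates depend mainly on acceptor and flanking sequence, with serine faster than threonine. Distance matters little across roughly 13 to 43 residues downstream, so stop cutting. Position counts chiefly through orientation, with upstream sites strongly suppressed.

Keep both sites downstream, match their flanks, and put threonine at the first and serine at the second. Unequal flanks can override that exchange.

Evidence comes mostly from one scaffold and other labs' results are mixed, so check your reversal by fitting each site to p(t) = 1 − exp(−kt) and comparing rates.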